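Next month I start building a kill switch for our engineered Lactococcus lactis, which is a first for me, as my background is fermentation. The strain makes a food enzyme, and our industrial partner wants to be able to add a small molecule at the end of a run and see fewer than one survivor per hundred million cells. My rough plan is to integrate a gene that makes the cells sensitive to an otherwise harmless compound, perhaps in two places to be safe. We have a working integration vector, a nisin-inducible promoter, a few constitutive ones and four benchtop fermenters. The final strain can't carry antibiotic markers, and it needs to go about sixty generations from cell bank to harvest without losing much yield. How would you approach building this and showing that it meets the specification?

I would use two unrelated killing mechanisms at separate sites. Single genes often fail around once per million cells, and duplicates can share escape routes. If the compound kills by activating a multisubunit protein, a second copy may not help at all, because faulty subunits from one mutated copy can trap the good ones.

- Agree on food-compatible triggers first, since common counterselection compounds such as 5-fluorouracil are unsuitable. Nisin-induced lysis is one candidate, provided your strain has nisRK and tolerates promoter leakage. Pair it with an independently controlled toxin, ideally a nuclease.
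- Test each alone, then integrate both by markerless double crossover.
- Passage three or more lineages for sixty generations, comparing yield with the parent, then test killing in fermenters at harvest density, where nongrowing cells may survive.
- Wash away the trigger and plate at least a billion cells per run, with spiked recovery controls. Zero colonies from 300 million just meets the specification at 95% confidence.

Sequence any survivors to guide redesign.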